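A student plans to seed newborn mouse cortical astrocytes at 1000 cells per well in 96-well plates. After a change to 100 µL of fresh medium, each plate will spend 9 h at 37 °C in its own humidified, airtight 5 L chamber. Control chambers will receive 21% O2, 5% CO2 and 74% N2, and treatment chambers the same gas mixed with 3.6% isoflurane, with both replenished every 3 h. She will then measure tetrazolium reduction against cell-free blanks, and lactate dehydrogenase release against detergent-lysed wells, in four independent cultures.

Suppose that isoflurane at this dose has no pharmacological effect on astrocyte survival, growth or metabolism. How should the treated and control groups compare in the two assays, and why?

Living cells reduce tetrazolium to coloured formazan, so the blank-corrected signal reflects cell number and metabolic activity. Lactate dehydrogenase escapes when plasma membranes fail, and its release relative to detergent-lysed wells estimates the fraction of cells damaged. If isoflurane has no pharmacological effect, the groups can differ only if delivering it changes the culture conditions in some other way.

The natural candidate is dilution of the carrier gas. Adding 3.6% vapour leaves the other gases at 96.4% of their original levels, so oxygen falls from 21% to about 20.2% and carbon dioxide from 5% to about 4.8%. To matter, this would have to limit respiration or appreciably shift the pH. However, 1000 cells under 100 µL of medium use very little oxygen, and each chamber holds roughly a litre of it, renewed every 3 h. The lower carbon dioxide would raise the pH of bicarbonate-buffered medium by roughly 0.02 units, which is within ordinary culture variation. Temperature, humidity, enclosure and the medium change are shared by both groups.

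The treated and control groups should therefore be the same in both assays, within experimental scatter. Tetrazolium reduction in treated wells should be about 100% of control, and lactate dehydrogenase release should be at the same low baseline percentage of the lysed maximum across the four cultures, because both groups contain similar numbers of equally active, intact cells.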